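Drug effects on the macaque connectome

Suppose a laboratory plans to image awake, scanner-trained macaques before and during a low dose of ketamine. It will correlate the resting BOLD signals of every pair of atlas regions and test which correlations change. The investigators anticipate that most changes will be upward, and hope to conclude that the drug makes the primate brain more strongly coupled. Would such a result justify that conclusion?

Most analysts would regress out motion and tissue signals, run the contrast once and accept its sign. That cannot reveal whether the sign depends on the cleaning. In healthy men beginning ketamine during EEG/fMRI, conventional regression yields mainly increases, whereas removing noise components found by independent component analysis (ICA) yields mainly decreases. In macaques, this is a risk to check on the animals' own scans.

Build three models, all with 24 motion terms and a 0.01 Hz high-pass filter. The first uses the customary tissue regressors. The second adds the ICA noise time courses. The third substitutes phase-randomised versions of those time courses, each correlating below 0.1 with its source. Tally significant rises and falls under each.

A similar shift in the second and third suggests nonspecific signal loss. A shift confined to the second points to the components' content, which could be artefactual or neural.

The laboratory should claim stronger coupling if all three models show it. If they conflict, it should publish them together and describe the direction as dependent on preprocessing.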